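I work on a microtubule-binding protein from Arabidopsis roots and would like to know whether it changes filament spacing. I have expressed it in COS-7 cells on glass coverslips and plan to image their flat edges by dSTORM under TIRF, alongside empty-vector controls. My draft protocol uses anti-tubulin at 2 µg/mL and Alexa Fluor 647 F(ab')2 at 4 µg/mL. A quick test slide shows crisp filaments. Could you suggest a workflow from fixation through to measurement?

Your antibody concentrations are reasonable, so go ahead with them. Ordinary secondary levels can spoil dSTORM in whole roots, where the wall restricts TIRF. Deeper illumination there excites defocused dye and autofluorescence, compounding overlap between blinks in dense bundles. Your protein comes from roots, but your specimen is a thin animal cell lying directly on glass. Adopting the 0.04-0.1 µg/mL suggested for roots would risk leaving gaps in your filaments.

1. Briefly extract the cells in warm cytoskeleton buffer, then fix with glutaraldehyde. Process both groups together.

2. Quench with fresh 1 mg/mL sodium borohydride for about seven minutes, rinse, and block with 3% BSA containing 0.2% Triton X-100.

3. Apply each antibody at your planned concentration for about an hour at room temperature, washing thoroughly after each. Postfix and add fiducial beads.

4. Mount in fresh thiol buffer with an oxygen scavenger. Under TIRF, drive most dyes dark before recording.

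5. Look at a short movie first. Experience with labeling density varies among labs, so verify that your own blinks are well separated, particularly wherever the protein bundles filaments.

6. Collect roughly 20,000-40,000 frames, adding weak 405 nm activation only as events become scarce.

7. Fit single emitters, correct drift, and merge detections that persist across consecutive frames. Use identical quality filters for both groups. Isolated microtubules should be continuous and roughly 50-60 nm wide.

8. Draw perpendicular profiles across parallel neighbors and measure the distances between filament centers. Record unresolved bundles separately, since dropping them would bias spacing upward.

Summarize spacing for each cell and compare the groups across independent transfections. Choose regions at similar distances from the cell edge, ideally without knowing which group they belong to.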